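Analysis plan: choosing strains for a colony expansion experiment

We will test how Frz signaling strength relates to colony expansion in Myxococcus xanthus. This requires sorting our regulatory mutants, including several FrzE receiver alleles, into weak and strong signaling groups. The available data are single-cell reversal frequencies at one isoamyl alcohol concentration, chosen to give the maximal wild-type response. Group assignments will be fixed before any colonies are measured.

We will postpone grouping until each strain has a dose curve. Under strong stimulation, a mutant lacking inhibition can almost stop reversing. Ranking the existing rates could therefore put the strongest signalers in the weakest group and distort the relationship with expansion.

All strains, including wild type and a kinase null, will be titrated from zero through the wild-type plateau, with extra points near half that dose. Rates will be reversals confirmed by FrzS pole switching divided by tracked time. Fitted curves will be allowed to fall.

The deciding test for any strain whose reversals collapse will be deletion of the amplifier FrzZ. A strain that exceeds wild type at low doses and regains high-dose reversals after this deletion will enter the strong group. One that stays low throughout and is not rescued will enter the weak group. Conflicting cases will remain unassigned. We will check for toxicity by replacing alcohol with hyperactive FrzCD.

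The report will describe signaling strength as genetically inferred, because the mechanism of collapse is unknown.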